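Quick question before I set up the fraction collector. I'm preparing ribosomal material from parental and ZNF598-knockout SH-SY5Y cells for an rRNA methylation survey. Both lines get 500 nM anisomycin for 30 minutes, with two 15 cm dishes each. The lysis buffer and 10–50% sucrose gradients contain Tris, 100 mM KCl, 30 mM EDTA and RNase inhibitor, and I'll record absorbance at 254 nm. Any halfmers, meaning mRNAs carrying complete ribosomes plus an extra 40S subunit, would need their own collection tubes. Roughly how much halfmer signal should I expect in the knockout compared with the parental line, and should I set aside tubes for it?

The trace at 254 nm shows how much RNA sits at each depth in the gradient. A halfmer appears as a small shoulder just beyond the 80S peak or a polysome peak, because the extra 40S subunit makes the complex sediment a little faster. For you to see one, it must both form in the cell and hold together through lysis and centrifugation.

Inside the cells, a difference between your lines is conceivable. A low dose of anisomycin stalls some ribosomes while others keep moving, which causes collisions. ZNF598 tags collided ribosomes for clearance, so removing it could change which stalled complexes accumulate. That alone would not tell us the size or direction of any change in halfmers, but first we should ask whether they would survive your buffers.

Ribosomes need magnesium ions to keep their two subunits joined. Your lysis buffer and gradients have no added magnesium and contain 30 mM EDTA, which binds magnesium tightly and far exceeds what the cells bring with them. Under those conditions, 80S ribosomes and polysomes separate into small and large subunits and release their mRNA. A halfmer depends on those complete ribosomes, so it comes apart too. Anisomycin cannot prevent this, because it blocks peptide bond formation without replacing the magnesium. The RNase inhibitor only protects the RNA from being cut, and using two dishes simply gives you more subunits.

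Both lines should therefore give two main ribosomal peaks, sedimenting somewhat more slowly than normal 40S and 60S because EDTA loosens their structure. Any small bump further down would not be evidence of halfmers. This still suits a survey of overall rRNA methylation, since the methyl groups are covalently attached and remain on the RNA when the subunits separate.

Expect essentially no halfmer signal in either line, and so no measurable increase in the knockout. I am very confident of that with 30 mM EDTA present. Do not set aside halfmer tubes, and set the collector for the small and large subunit peaks.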